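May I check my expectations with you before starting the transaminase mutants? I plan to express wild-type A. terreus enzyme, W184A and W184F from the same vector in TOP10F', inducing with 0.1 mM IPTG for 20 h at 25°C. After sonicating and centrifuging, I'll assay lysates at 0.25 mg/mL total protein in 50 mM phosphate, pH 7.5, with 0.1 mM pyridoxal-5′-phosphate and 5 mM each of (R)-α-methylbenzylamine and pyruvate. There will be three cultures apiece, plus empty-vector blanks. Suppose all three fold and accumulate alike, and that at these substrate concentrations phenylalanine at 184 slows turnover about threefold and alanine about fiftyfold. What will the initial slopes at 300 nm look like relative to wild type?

I'd expect rising absorbance, with W184F at about a third of the wild-type slope and W184A at about 2%, once you subtract the empty-vector blank.

The signal comes from the acetophenone formed when the amine donates its amino group to pyruvate. My first thought is whether 300 nm is suitable, since acetophenone peaks near 245 nm. It still absorbs at 300 nm, though much more weakly, and with 5 mM substrate you can make enough to follow. Working there also avoids much of the lysate's protein and nucleic acid absorbance. The cofactor mostly adds a constant offset, and the small change from consuming pyruvate scales with turnover, so neither should distort the ratios.

Then, if all three fold and accumulate alike, equal total protein means about equal enzyme, and your assumed slowdowns already apply at these substrate concentrations. The initial slopes should therefore run roughly 100:33:2. I'd fit the early linear stretch for wild type and read W184A for longer, because its trace will look nearly flat on the same axes.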